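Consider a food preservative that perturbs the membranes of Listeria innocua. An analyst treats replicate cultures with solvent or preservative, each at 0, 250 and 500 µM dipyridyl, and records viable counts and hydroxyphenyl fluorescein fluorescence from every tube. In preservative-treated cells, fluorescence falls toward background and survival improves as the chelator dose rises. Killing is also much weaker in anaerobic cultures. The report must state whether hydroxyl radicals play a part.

Chelator experiments become ambiguous when dipyridyl, though harmless alone, fails to suppress radicals or even amplifies the signal, DNA damage and killing from a membrane-active agent. Here the signal fell in co-treated cells, and oxygen removal agrees, so the conventional reading applies.

Calculate log10(count without preservative / count with preservative) at each dose, present the decline beside the fluorescence, and conclude that radicals probably contribute, allowing for the probe's imperfect specificity. Because outcomes differ among compounds and laboratories, confirm the same agreement for each new preservative.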